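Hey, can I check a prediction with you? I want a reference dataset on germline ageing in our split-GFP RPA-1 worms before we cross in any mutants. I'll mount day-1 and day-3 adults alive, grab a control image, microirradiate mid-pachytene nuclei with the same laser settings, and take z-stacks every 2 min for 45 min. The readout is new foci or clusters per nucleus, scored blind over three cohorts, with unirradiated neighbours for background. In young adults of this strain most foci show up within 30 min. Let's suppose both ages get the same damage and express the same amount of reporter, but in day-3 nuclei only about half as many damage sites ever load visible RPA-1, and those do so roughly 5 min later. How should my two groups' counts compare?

If both ages receive the same damage and have the same amount of reporter, the final count depends on the fraction of sites that load visible RPA-1, and the delay sets how soon you reach that count.

My one hesitation would be whether stopping at 45 min cuts off the older worms while they are still recruiting, so that slow loading gets counted as absent loading. For that to matter, a large share of their foci would have to appear after your last stack. But most foci in young adults are there by 30 min, and a 5 min shift moves that to about 35 min, leaving ten minutes, or five more stacks, to spare. The only extra foci you would miss are those whose young counterparts appear between 40 and 45 min, which is a small part of the tail. It would take a delay of roughly 15 min or more to use up your margin, so the window is fine as planned.

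The delay will mainly show early on. At 15 min, for example, day-3 nuclei should have about half the count that day-1 nuclei had at 10 min, so they will be below half of the day-1 count at the same time point. The ratio will then climb towards one half as both curves flatten. With stacks every 2 min, the lag amounts to two or three frames, and you will see it most easily by scaling each curve to its own final value.

So, after subtracting the background from unirradiated neighbours, expect the day-3 curve to rise about 5 min later and finish at about half as many new foci or clusters per nucleus as the day-1 curve.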